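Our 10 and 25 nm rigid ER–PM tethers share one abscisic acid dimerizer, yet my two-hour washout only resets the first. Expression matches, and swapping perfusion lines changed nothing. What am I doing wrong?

Probably nothing. Even with the same dimerizer, a longer rigid tether makes larger contacts that dissolve more slowly and level off further above baseline. Greater reach may engage more tethers per contact, though the mechanism is uncertain. Less likely candidates are a long spacer that sticks to itself, or endogenous tethers stabilizing the enlarged contacts.

First, extend the washout and fit contact area to an exponential with a free plateau, to separate slow recovery from incomplete recovery. Wash at 37 °C with several complete bath exchanges, and confirm each cell returns to its own baseline before inducing again. You can also titrate the drug down in threefold steps and use the lowest dose and shortest pulse that give clear puncta.

Alongside that, express each half of the long tether alone. Clustering without a partner points to a sticky spacer, which you could replace with a monomeric ER/K helix. An independent contact marker such as MAPPER, kept dim, helps too: if the tether disperses but contacts stay enlarged, endogenous proteins are probably holding them. Keep calcium stores full to limit STIM1's contribution.

If it still won't reset, try an intermediate spacer. Moving to iLID removes the need for washout, but long spacers leave residual contacts there too. If you need 25 nm, compare induced and uninduced dishes in parallel.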